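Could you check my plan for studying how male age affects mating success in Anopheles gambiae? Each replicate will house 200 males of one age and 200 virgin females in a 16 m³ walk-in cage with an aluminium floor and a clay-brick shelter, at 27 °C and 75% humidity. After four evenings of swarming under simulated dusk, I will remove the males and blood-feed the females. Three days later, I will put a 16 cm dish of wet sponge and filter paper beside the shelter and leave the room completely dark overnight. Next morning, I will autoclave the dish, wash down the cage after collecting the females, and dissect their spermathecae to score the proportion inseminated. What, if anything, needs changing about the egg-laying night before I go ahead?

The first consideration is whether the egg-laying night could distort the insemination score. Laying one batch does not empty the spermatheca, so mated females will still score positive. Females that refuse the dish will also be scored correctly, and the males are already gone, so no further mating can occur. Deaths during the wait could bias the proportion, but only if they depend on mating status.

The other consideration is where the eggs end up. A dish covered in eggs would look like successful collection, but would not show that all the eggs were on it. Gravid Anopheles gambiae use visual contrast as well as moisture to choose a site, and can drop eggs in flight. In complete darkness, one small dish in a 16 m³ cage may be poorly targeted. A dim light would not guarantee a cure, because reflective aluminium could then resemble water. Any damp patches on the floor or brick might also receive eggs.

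Does the study depend on recovering those strays? It does not, because nobody counts, hatches or rears the eggs. The dish is autoclaved and the cage washed the next morning, while the evidence of mating stays inside each female. Two cages with equal insemination rates would give the same result even if one had every egg on the filter paper and the other had every egg on the floor.

That leaves the earlier point about deaths. One dark night at 27 °C and 75% humidity, with a shelter available, is an ordinary condition for this nocturnal mosquito. Nothing about it suggests selective loss of mated or unmated females, and missing the dish does not prevent a female from being collected. Every age treatment also follows the same schedule.

No change is needed, so the plan can proceed with the unlit room, the wet dish beside the bricks and dissection the following day. The share of eggs reaching the dish is uncertain, but there is very good reason to trust the insemination proportions whatever that share turns out to be.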